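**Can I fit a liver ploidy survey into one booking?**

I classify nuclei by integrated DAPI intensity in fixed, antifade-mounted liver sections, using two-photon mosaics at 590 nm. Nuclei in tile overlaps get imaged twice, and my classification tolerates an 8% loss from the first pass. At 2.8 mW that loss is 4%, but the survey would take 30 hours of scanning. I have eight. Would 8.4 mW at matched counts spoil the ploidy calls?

**Best answer:** Your calls will probably hold. Assuming cubic bleaching would predict about 12% loss, but mounted DAPI here appears to have a bleaching exponent above 1 and at most 2, against about 1.7 for signal. Tripling power then gives at worst about 3^(2−1.7) = 1.4 times the dose, or under 6% loss, in roughly five hours. If saturation limits the signal gain to fivefold, allow 7% and six hours. These are calculations from sparse evidence, so image a spare field twice at 8.4 mW and check both the loss and the classifications.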